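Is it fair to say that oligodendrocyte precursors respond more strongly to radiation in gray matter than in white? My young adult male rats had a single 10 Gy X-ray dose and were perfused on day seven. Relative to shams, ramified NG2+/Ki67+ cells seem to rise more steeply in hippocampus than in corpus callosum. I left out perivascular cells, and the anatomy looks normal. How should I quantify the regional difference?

Dividing microglia can label for NG2 and stay ramified in normal-looking brain. They become roughly eight times as common under your conditions, so your counts may combine two responses. This probably distorts hippocampus most, since dividing precursors start out around ten times sparser in gray matter. Your regional difference may well be real, but you must exclude microglia to size it.

Restain both groups with Iba1 alongside NG2 and Ki67. Using optical sections about 0.5 µm apart, judge only the labeling around each dividing nucleus. Treat Iba1+ cells as microglia or macrophages and nonvascular NG2+/Iba1− cells as presumptive precursors. Verify on neighboring sections, with PDGFRα replacing Ki67, that almost all NG2+/Iba1− cells express it. Do not substitute CD68 for Iba1, because it misses many microglia.

For each region, report both densities and multiply your fold change by (1 − c_treated)/(1 − c_sham), where c is the Iba1+ proportion of double-positive cells. If c were 0.1 in shams and 0.4 after irradiation, a sixfold rise would become fourfold. Compare regions only after that correction.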